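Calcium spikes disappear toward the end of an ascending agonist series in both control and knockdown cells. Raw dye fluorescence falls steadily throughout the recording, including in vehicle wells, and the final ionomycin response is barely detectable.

You are most likely losing usable dye signal. The decline in vehicle wells and the weak ionomycin response mean the late doses cannot be interpreted as desensitisation or compared between groups.

To find the cause, load a well, image one field as usual, and image a distant field only at the start and end.

- If only the repeatedly imaged field fades, it is photobleaching. Cut excitation several-fold, use 2 × 2 binning, shutter between frames and sample every 1 to 2 seconds if that resolves your spikes.
- If both fade, the dye is leaking or being exported. Include 1 to 2.5 mM probenecid during loading and recording, rechecking the pH, or work nearer 30°C. Either can alter signalling, so confirm that early responses are preserved.
- If cells bleb, detach or lose dye abruptly, suspect damage. Reduce light, dye loading and flow.

Before repeating the series, compare 2 to 5 µM ionomycin in calcium-containing buffer on freshly loaded cells and after a full-length vehicle run. Both should respond strongly. If even fresh cells fail, replace the ionomycin and check loading.

Then use one dose per well in short recordings, which also avoids cumulative desensitisation and store depletion. If you need the full series in the same cells, use ratiometric Fura-2 and include a well given the top dose first.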